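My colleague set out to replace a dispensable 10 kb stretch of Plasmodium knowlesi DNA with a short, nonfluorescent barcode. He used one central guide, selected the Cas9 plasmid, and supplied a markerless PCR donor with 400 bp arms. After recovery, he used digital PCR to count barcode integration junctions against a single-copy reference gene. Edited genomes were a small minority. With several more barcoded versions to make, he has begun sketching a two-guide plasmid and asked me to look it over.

I would change the donor first. Dropping the fluorescent reporter and switching instruments leaves the repair problem the same, with each arm 5 kb from the break. A minority of edited parasites is what 400 bp arms should give there. Arms of 800 bp can raise that share about fourfold, to around half, using his existing plasmid.

The instinct to cut at both ends comes from organisms in which editing collapses with distance. Plasmodium lacks canonical end joining, so unsuccessful repair probably just removes parasites from the culture, leaving even rare recombinants well represented.

He should rebuild one donor with arms of at least 800 bp and allow two to three weeks for recovery. His junction assay will need revalidating with a primer outside the longer arm; counting loss of an internal sequence against the reference is a simpler alternative. Since the expected gain has little testing behind it, he should measure the edited fraction, p, before building the rest. He can then screen ln(0.05)/ln(1 − p) clones, plus spares, for both junctions and loss of the region.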